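One partly unfolding peptide can decide which simulation model appears to describe proteins best. I've been reading how repeated runs of one molecule give false confidence, because the ranking may change with the molecule or the measure used to score it.

NMR binding measurements have a similar weakness. Two protons on one compound can yield affinities different enough to reorder a series, and nobody knows why. My note on both is that precision from one vantage point doesn't guarantee agreement from another.

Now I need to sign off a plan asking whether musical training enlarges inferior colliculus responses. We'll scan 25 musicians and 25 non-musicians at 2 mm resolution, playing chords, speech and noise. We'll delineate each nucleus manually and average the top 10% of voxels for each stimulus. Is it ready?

This too has a single vantage point, whose influence won't enter the standard error. Manual delineation is my one molecule, and the few peak voxels are my one proton. I could end up crediting training with a difference peculiar to that method, though the resemblance implies no shared mechanism.

In tinnitus, an increase obtained like this can fade to nonsignificance with a common template and fixed voxels. The outline apparently matters most, and needn't affect both groups equally: patients can shift more. With no known cause, I can only suspect the same of musicians.

Before signing, I'll specify a primary analysis, blind delineation and an additional template mask. Each mask gets both per-stimulus selection and one F-selected voxel set. I'll compare manual-minus-template amplitudes between groups, and require a similar group difference under both outlines before we claim one.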